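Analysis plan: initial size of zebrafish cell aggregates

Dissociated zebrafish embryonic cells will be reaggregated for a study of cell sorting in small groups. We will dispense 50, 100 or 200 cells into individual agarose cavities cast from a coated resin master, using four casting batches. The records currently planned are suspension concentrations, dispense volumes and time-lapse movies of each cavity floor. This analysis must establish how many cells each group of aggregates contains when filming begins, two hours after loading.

**Rationale.** The number dispensed will be treated as a ceiling on the number collected. Releasing a master can roughen agarose enough to hold cells mechanically, even if the master is coated. Between a tenth and a half may be caught, and most of those can remain for days. Movies of the floor would show normal aggregation regardless. Evidence for this range is limited and may not transfer to zebrafish cells, so no assumed correction will be applied.

**Delivery.** For each dose, we will count about ten test dispenses from a stirred suspension and call the mean D.

**Primary measurement.** At two hours, we will acquire focal stacks spanning rim to floor in several cavities per dose and batch. Spare cavities will receive fluorescently labeled cells to aid counting. All cells outside the aggregate will be counted as U.

**Calculation.** The starting number will be D − U, and the collected fraction will be (D − U)/D. We will accept D itself only where U is essentially zero.

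**Validation.** Nuclei will be counted in a few newly formed aggregates. Because embryonic cells can divide quickly, these will be fixed as early as practical.

**Contingency.** If losses are substantial or inconsistent, we will test air-shaped cavities. Each well of a 96-well plate will receive 100 µL of 1.5% agarose at 40 °C. Filtered air at 25 °C will be applied at about 10 L/min for 30 seconds through a flat-tipped needle of 260 µm bore, centered 3 mm above the liquid. Flow and height will be tuned together to produce a U-shaped depression without oscillation. Settling will then be imaged, with lingering cells taken as a sign of surface defects.

**Reporting.** Tables will list seeded and measured starting numbers separately, with standard deviation, cavity count and imaging time. Unchecked batches will be described by cells seeded, with incorporation marked as unmeasured.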